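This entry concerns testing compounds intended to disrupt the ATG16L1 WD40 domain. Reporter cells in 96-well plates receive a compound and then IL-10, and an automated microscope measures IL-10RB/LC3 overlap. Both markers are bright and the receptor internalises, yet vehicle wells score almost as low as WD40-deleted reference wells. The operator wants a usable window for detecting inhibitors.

Vehicle wells at the floor despite normal uptake suggest that the receptor's stay with LC3 is too short to capture. Preincubate all assay wells with 75 nM bafilomycin A1 for two hours, and retain it during 30 minutes with 50 ng/ml IL-10. Read out LC3-positive receptor vesicles over total receptor vesicles. Unlike V-ATPase-driven lipidation, this WD40-dependent signal is uncovered by the drug, probably through slowed trafficking and degradation. Screening use is unproven, so verify that vehicle and deletion wells separate before testing compounds.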